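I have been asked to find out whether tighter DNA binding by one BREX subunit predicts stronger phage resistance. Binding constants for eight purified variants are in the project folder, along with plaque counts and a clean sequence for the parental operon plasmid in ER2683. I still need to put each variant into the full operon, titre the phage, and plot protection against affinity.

That plot means something only if each plasmid differs solely at my intended site. My habit is to clone in DH10B, but an expressed BREX operon can emerge from it inactivated, perhaps because functional copies hurt the cells. Such hidden damage could flatten or fabricate my correlation.

ER2683 already holds the parent intact, so my assembly mixes will go straight into it. Only fully sequenced plasmids earn a point on the graph. I don't know how general this problem is, so I'll reassemble the parent too. Scattered lesions there would make me question the strain immediately.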